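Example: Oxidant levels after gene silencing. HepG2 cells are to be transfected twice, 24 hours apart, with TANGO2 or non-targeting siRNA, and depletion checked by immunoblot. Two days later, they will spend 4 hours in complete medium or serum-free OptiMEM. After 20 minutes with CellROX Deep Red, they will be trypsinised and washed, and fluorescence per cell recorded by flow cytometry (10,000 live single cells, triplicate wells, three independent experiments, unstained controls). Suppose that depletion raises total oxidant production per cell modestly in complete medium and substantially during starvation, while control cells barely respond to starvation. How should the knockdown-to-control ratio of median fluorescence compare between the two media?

CellROX Deep Red becomes fluorescent when oxidised, so median fluorescence should track oxidant production per cell. Could a change in mitochondrial mass mislead us? That would matter for a claim about output per mitochondrion, but the quantity here is the total per cell, whatever its source. Any mass difference established during knockdown would also be shared by both media and is unlikely to change much in four hours. Control fluorescence should therefore stay nearly constant, while knockdown fluorescence rises further with starvation. The knockdown-to-control ratio should be modestly above one in complete medium and clearly higher in serum-free OptiMEM.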